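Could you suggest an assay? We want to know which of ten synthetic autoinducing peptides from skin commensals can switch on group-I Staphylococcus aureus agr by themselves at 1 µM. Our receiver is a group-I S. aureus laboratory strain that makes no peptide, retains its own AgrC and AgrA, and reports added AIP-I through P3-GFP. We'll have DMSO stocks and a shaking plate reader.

With any engineered receiver, I check whether the receptor has been taken out of the organism you care about, because its responses may change with the host. In Bacillus subtilis, for instance, AgrC-I is activated by its native inhibitor AIP-III, for reasons nobody has established. That mistake requires a change of species, however, and your receptor is still in S. aureus.

Go ahead with a straightforward activation assay. Add each peptide alone at 1 µM, with matched DMSO as the negative control and saturating AIP-I as the positive. Use triplicate wells from three independent cultures, and measure blank-corrected fluorescence per OD600. Express each rise over vehicle as a fraction of the AIP-I rise, and call the peptides that reproducibly exceed vehicle activators at that dose.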